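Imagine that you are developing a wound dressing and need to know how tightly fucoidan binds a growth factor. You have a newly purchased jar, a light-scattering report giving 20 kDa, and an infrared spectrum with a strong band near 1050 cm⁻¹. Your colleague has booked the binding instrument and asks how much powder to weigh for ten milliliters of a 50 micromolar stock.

The arithmetic says ten milligrams, but ten milligrams of what? Powder with no detectable fucoidan can still return a believable polymer size, and even mannitol absorbs near 1050 cm⁻¹. If your jar held only mannitol, at 182 Da, your stated molarity would be about a hundred times too low and would name the wrong compound. Any binding constant would be meaningless.

So begin with the powder as it arrived. Look for sulfate at 1210–1260 cm⁻¹. Then hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, dry, redissolve and filter it. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. You want plenty of fucose per gram of powder. Finally, obtain carbon and sulfur by combustion. Sulfates per sugar are roughly 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

When those results agree, you may use the molecular weight. If fucose or sulfate is missing, replace the jar. Meanwhile, your colleague can quote only a mass concentration of an unverified product.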